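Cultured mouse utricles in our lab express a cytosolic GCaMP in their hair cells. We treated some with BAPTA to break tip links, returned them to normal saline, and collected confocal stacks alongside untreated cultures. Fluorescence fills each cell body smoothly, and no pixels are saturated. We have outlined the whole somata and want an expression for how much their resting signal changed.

Keep the whole-soma outlines and divide treated mean intensity by control mean intensity. To derive this, write control fluorescence as C + T, where C is cytosolic and T is trapped and unresponsive. Treatment scales C by r, so the measured ratio is (rC + T)/(C + T). With Fluo-4 AM, apical organelles appear to trap dye, making T substantial and requiring measurement in the cell's lower half. Your GCaMP is made in the cytosol, with no ester loading, so that term vanishes. The ratio reduces to rC/C = r, the relative cytosolic fluorescence you wanted.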